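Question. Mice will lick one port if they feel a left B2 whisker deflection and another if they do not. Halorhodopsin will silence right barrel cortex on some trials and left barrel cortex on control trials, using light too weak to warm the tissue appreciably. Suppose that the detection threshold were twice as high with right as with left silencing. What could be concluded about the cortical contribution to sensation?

Model answer. Heating is the familiar objection, but the low light level disposes of it. More important is that a single intervention is assumed to change a single function. Functions share machinery, so disabling one often disturbs another, and the first appears more necessary than it is. A double mutation in the protein TKS5, for example, makes lipid binding look essential for reaching a membrane because it also destroys an association with a protein there.

Here, silencing one hemisphere may alter the decision as well as the sensation. It can lean mice toward "no" when contralateral and "yes" when ipsilateral, probably by unbalancing downstream circuits. Threshold mixes bias with sensitivity, and both shifts would widen the gap. The doubling would therefore show that silencing affects reports, while possibly greatly overstating the sensory loss.

Because results from different labs conflict, the bias must be checked in these animals. Run contralateral, ipsilateral and simultaneous bilateral silencing with the same light per site, at every amplitude including zero. Fit logistic curves, and compare each intercept and slope with laser-off values. Opposite unilateral shifts in intercept and false alarms that vanish bilaterally would indicate imbalance. Once that cancellation is confirmed, the bilateral reduction in slope estimates the sensory contribution.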